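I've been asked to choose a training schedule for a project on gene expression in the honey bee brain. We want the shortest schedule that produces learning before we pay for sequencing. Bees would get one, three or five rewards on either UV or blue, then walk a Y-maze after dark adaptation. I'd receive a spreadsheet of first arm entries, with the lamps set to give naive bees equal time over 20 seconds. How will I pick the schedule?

If I take the shortest schedule that beats 50% correct, we could sequence bees that learned nothing. At an equal-time setting, roughly two thirds of naive bees already enter blue first, and UV only catches up later. A useless blue schedule would look successful, while a UV schedule that raised correct choices from a third to a half would look useless.

What I most need is a control for every schedule and colour, given identical light exposure without paired rewards. One shared naive group isn't enough, because a few brief exposures change colour preference by themselves.

I'll also ask for the lamps to be calibrated on first entries, across several intensity ratios and at our fixed test length. Brighter UV is the first thing to try, though it isn't known to remove the bias. We'll confirm the setting in fresh bees, reading first choices and the occupancy curve separately.

For each schedule, I'll subtract the control proportion choosing the trained colour from the trained proportion. We'll sequence bees from the shortest schedule whose difference is convincingly above zero.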